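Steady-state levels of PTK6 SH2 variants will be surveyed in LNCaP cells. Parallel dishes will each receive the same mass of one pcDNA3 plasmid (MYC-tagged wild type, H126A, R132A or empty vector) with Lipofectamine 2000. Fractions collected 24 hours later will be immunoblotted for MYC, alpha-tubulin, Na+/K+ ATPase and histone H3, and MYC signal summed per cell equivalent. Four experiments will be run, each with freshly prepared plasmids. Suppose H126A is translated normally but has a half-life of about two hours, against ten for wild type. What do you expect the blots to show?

The amount of a transiently expressed protein reflects the balance between synthesis and removal. These constructs share a promoter and tag, so with equal synthesis their eventual levels are roughly proportional to half-life. Summing the fractions per cell equivalent captures the total even if a mutation moves the protein between compartments.

A two-hour half-life against ten hours gives a fivefold difference at steady state, but wild type will not quite have reached that by 24 hours. Allowing several hours for expression to begin, H126A will be near its plateau while wild type is at roughly 70 to 75% of its own. The observed gap should therefore be roughly three- to fourfold.

Unequal DNA delivery could also alter band intensity, and the endogenous markers would not reveal it. To mimic or erase this gap, however, delivery would have to differ severalfold in the same direction across experiments. The plasmids are the same size, differ by only a few bases, and go into parallel dishes at equal mass with the same reagent. Variation between dishes or DNA preparations is usually much smaller than that, and four experiments with fresh preparations prevent one poor batch from setting the result. Delivery should add some scatter without changing the ranking.

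Expect a MYC band at the same size for wild type and H126A, a little above 50 kDa, with the summed H126A signal at roughly a quarter to a third of wild type when exposures are in the linear range. Empty vector should lack this band. Alpha-tubulin, Na+/K+ ATPase and histone H3 should mark the cytosolic, membrane and nuclear fractions respectively, and look alike across constructs. The supposition says nothing about R132A, which would resemble wild type if its synthesis and turnover are normal. H126A should be clearly and reproducibly the weaker band relative to wild type.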